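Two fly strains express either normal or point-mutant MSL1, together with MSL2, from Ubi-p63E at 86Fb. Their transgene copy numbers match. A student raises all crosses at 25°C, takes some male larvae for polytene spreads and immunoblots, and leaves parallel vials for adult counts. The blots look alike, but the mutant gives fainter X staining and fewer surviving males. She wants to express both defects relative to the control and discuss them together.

Begin with what produces the staining. Write the background-corrected signal as S = f(g, P), where g is the protein variant and P is its abundance. Survival is another function, V = h(g, P). Relating S to V requires that the animals in both assays carry comparable doses.

For a given construct, site, tissue and copy number, abundance can still depend on rearing temperature T. The dose ratio between the two sets of animals is therefore

R = P(T for spreads) / P(T for survival).

When spreads come from 18°C and survival counts from 25°C, R can exceed one. Unlike typical GAL4/UAS expression, Ubi-p63E-driven MSL1 and MSL2 at 86Fb rise in the cold, which could conceal poor binding.

Here every vial developed at 25°C, so R = P(25°C) / P(25°C) = 1. No temperature calibration is needed.

The student can proceed normally. For each independent cross, she calculates mean X intensity and the number of rescued males per sister of a reference genotype. She then divides mutant means by control means and reports confidence intervals across crosses. Given the similar blots, the results support impaired targeting accompanied by reduced rescue.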